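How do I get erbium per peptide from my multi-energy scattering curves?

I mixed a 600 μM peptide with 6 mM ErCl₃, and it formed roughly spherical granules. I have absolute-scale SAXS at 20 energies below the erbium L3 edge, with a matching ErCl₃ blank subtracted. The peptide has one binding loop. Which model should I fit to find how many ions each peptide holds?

Best answer: Fit spheres containing three intermixed components: peptide·Erₓ, peptide-free ErCl₃ and water. With your excess of erbium, salt may accumulate inside the granules, where blank subtraction cannot remove it. A homogeneous peptide–metal sphere counts that salt as bound and can overestimate binding roughly tenfold.

Give each solute its own density and volume fraction. The erbium density is then xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt. Report only x. Scattering cannot uniquely separate these contributions, so confirm x by analyzing washed pellets.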